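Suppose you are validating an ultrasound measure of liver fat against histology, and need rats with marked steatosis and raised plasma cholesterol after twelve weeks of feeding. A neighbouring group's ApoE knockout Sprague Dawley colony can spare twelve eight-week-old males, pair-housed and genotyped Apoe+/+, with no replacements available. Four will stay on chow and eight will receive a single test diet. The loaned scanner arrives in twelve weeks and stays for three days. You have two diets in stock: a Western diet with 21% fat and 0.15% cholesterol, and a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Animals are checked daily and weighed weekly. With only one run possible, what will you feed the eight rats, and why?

The first thing to read carefully is the genotype. These rats come from a knockout colony, but Apoe+/+ means that they have two working copies of the gene. We are therefore choosing a diet for ordinary Sprague Dawley males, which clear cholesterol-rich remnants efficiently and readily convert surplus cholesterol into bile acids.

Against those defences, the Western diet is a modest challenge. Its 21% fat should add weight and some liver fat, but 0.15% cholesterol is unlikely to raise plasma levels much. You could reach the scanner's three days with mild, uneven steatosis and too narrow a range for validation.

The Paigen diet supplies about eight times as much cholesterol. Its cholic acid also improves absorption and suppresses the conversion of cholesterol into bile acids, restricting the rat's main route of disposal. I would expect both substantial liver lipid and raised plasma cholesterol within twelve weeks.

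Could it be too harsh for irreplaceable animals? That would be a serious worry in knockouts, whose cholesterol could climb to extreme levels. These rats have intact clearance, so I expect enlarged, somewhat inflamed livers without life-threatening illness. Diluting the diet or starting late would sacrifice steatosis to guard against a fairly small risk.

Fibrosis could alter the ultrasound signal, but fat should dominate at this duration, and your histology will show any scarring. Pair housing hides individual food intake, which matters little when each scan is compared with that animal's own liver. Poor palatability is possible, particularly at the start, but should show up promptly in body weight.

Feed all eight the Paigen diet for the full twelve weeks. I am fairly confident that they will reach scanning in adequate condition with marked steatosis, and more confident still about raised cholesterol. As the one precaution, use your existing checks to trigger veterinary review for any rat that develops jaundice or loses a tenth of its weight.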